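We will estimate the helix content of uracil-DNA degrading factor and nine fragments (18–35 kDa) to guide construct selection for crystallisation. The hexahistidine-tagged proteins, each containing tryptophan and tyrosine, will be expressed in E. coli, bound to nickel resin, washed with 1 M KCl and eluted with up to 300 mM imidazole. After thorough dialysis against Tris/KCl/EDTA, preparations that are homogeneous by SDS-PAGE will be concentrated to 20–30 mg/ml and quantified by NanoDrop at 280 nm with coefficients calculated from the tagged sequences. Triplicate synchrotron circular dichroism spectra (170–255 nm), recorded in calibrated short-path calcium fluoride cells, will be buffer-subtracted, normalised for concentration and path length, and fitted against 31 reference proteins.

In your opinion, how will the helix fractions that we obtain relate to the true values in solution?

Circular dichroism estimates helix content largely from signal amplitude per residue, so accuracy depends on concentration and path length. Here the cells are calibrated, and calculated coefficients for tryptophan-containing proteins are usually good to roughly 5%. Bound nucleic acid or residual imidazole could inflate the 280 nm reading and lower the apparent helicity, but the 1 M KCl wash and thorough dialysis should leave little beside the absorbance of such concentrated protein.

The helix fractions should therefore be close to the true solution values, within roughly five percentage points, helped by the wide spectral range. They are averages over each whole construct, including its tag, and are suitable for guiding construct selection.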